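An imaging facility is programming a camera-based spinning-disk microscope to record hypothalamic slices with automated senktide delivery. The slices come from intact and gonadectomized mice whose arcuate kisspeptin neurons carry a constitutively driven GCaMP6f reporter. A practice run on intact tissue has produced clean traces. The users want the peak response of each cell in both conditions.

Camera counts above offset scale approximately with illumination times cellular brightness, until the detector fills. Gonadectomy can multiply these cells' resting brightness severalfold, even with constitutive expression, apparently equal protein and no increase in event frequency. Hence a baseline occupying a quarter of the range would, if quadrupled, leave no room for any response.

It follows that the brightest stimulated tissue sets the power limit. Support comes from limited widefield work, so test both conditions on this instrument with maximal planned stimulation. Lower the laser until peaks fit, using separate, logged powers if intact signals become too noisy.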